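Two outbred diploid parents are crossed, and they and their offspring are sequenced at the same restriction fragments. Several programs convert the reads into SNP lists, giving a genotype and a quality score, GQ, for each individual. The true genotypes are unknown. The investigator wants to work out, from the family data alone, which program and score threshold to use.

Begin with what inheritance produces. For n called individuals, let observed heterozygosity be Ho = heterozygotes/n and minor allele frequency be MAF = minor allele copies/(2n). A biallelic site has four possible origins, which these statistics distinguish even when parental calls fail.

1. AA×AA gives no heterozygotes. Allowing for noise, assign Ho <0.2 here, and treat every call containing the minor allele as false.
2. AA×Aa gives Ho = 0.5 and MAF = 0.25. Assign Ho 0.2–0.8 with MAF ≤0.37, and count minor-allele homozygotes and inconsistent parents.
3. Aa×Aa gives Ho = 0.5 and MAF = 0.5. Assign Ho 0.2–0.8 with MAF >0.37. Any offspring genotype is possible, so count only homozygous parents.
4. AA×aa gives entirely heterozygous offspring. Assign Ho >0.8, and count homozygous offspring and heterozygous parents.

Now let a caller mistake homozygotes for heterozygotes independently with probability e. Among M monomorphic positions, about M[1 − (1 − e)^n] become SNPs, or roughly Mne when ne is small. Since M far exceeds the number of real markers, the damage falls mainly in class 1. Comparing shared, segregating markers omits that class, and strict GQ cannot remove errors that the caller's model believes. Meanwhile, false heterozygous offspring look legitimate in classes 2 and 3, and the bias improves class 4. Each caller's full output must therefore be scored class by class.

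The argument assumes true relatives and single loci, so first remove unrelated or poorly sequenced individuals and repeats, along with sites fixed for the alternative allele. Require about 80% called after GQ filtering.

Since GQ scales differ, sweep the threshold and compare at equal yield, meaning calls in classes 2 and 3. Plot their errors and class 1 errors separately against yield, and class 4 errors against its own calls.

Mapping markers should then have consistent parents and Ho around 0.4–0.6, wider in small families. Confirm the predicted Ho and MAF peaks, and that linkage groups match chromosomes. For inbred lines these classes fail, so compare Ho with the residual heterozygosity expected after selfing.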